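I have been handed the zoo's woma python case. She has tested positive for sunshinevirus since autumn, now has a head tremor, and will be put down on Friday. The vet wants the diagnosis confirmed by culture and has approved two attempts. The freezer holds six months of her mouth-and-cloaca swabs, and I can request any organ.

Her tremor points me towards brain, but damage need not mean recoverable virus. In long-infected carpet pythons, brain cultures poorly while shedding persists. Loads fluctuate, so I will run qPCR on all her swabs, including the earliest, and culture the strongest. Clarifying it, filtering at 0.45 µm and adding antibacterials and antifungals should control contamination. My second attempt goes to pooled liver and kidney, leaving the brain for histology. I am borrowing thin evidence from another species, so I will freeze spare tissue for comparison and treat negatives as inconclusive.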